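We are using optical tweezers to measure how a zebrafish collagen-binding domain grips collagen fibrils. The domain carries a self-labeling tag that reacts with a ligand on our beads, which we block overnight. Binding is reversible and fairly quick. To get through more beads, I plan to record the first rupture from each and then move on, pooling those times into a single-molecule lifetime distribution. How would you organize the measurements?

Stay with each bead after its first rupture. Even overnight blocking and covalent chemistry can leave beads that bind only once, probably because adsorbed protein gets pulled off. Your first ruptures could therefore be timing anchor failure.

Maintain contact for about six typical waiting times, and require a second loaded event before counting the bead as active or keeping its lifetimes. Log one-event beads separately within your total.

Nobody can assume how often this happens with your domain, so also run ligand-free beads incubated with the entire fusion. If they bind repeatedly, strengthen the washes or require more events.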